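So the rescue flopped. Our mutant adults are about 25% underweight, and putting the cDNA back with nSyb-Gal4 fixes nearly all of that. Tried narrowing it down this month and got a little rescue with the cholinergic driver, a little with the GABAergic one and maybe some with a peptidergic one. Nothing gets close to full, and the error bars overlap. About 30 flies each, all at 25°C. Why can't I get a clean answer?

My best bet is that the gene is needed in several neuronal classes, so partial rescue is the real answer. Your experiment may also be too noisy to rank them. In order of likelihood:

1. The contributions add up. Combine the cholinergic and GABAergic drivers and see whether the pair beats each alone.
2. The effects are below your resolution. A third of the deficit is only about 8% of normal weight, which vial differences can obscure. Use six to eight vials per genotype, seeded with 40 larvae each, weigh age-matched flies of one sex in groups of ten, and treat the vial as the replicate.
3. The narrower drivers are weaker or start later than nSyb. Compare them with UAS-GFP in larvae, when adult size is largely set, and try T2A knock-ins or two cDNA copies.
4. You missed the main cells. Glutamatergic neurons are the obvious gap, followed by aminergic ones.

The most informative next experiment is subtraction: keep the nSyb rescue and add ChAT-Gal80 or Gad1-Gal80, confirming suppression with GFP. Run driver-only and UAS-only mutant controls alongside. Losing most of the rescue implicates that class, while modest losses with each support a distributed requirement.

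If your GABAergic driver is VGAT-Gal4, it may share the larval insulin-producing cells with peptidergic drivers such as dimm-Gal4 or amon-Gal4, so those two rescues could come from the same growth-regulating neurons. Stain your GFP crosses for Ilp2 and, if they overlap, try rescuing with Ilp2-Gal4.

If the picture stays ambiguous, try class-specific RNAi in wild-type flies. If that is also partial everywhere, report a distributed neuronal requirement and stop narrowing.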